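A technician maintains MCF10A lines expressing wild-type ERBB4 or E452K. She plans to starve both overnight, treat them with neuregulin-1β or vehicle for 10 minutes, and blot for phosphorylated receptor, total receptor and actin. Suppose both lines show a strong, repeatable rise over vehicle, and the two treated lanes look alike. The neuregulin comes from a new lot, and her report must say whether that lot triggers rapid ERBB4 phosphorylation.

Question 1. When would matching variant and wild-type lanes be misleading?

They would mislead anyone who took them to show that the variant is not activating. In MCF10A cells, E452K and some other activating variants match wild type after a short stimulation. For classification, such a result is "undetermined", and phosphorylated and total ERBB4 must be blotted again after eight days in serum-containing medium lacking EGF.

Question 2. Does the technician need that longer culture?

She does not, because her report concerns whether the ligand produces a rapid response. A 10-minute exposure tests that directly. Her informative comparison is between neuregulin and vehicle within each line, and it holds whether or not the two lines differ from each other.

Question 3. How should she analyse the blot, and what should she conclude?

She should confirm even loading with actin, divide phospho-ERBB4 by total ERBB4 in each lane, and compare treated cells with their vehicle controls. Given the strong, repeatable rise, she should report that the new lot triggers rapid ERBB4 phosphorylation.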